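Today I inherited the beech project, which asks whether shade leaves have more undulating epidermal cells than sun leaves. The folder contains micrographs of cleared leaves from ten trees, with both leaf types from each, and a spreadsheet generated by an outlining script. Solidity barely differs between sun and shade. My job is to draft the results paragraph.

What if the script discarded the most undulating cells? Shade leaves could then resemble sun leaves however many rows I analyzed. I have no evidence of that in beech, so I need to look. With labels masked, I'll draw around each whole, sharp cell on every image's diagonal and calculate area over convex hull area. Among those cells, I'll check whether the script preferentially lost the low-solidity ones. If so, or if our within-tree differences disagree, my outlines become the data. I'll write "similar" only if their confidence interval excludes an important difference.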